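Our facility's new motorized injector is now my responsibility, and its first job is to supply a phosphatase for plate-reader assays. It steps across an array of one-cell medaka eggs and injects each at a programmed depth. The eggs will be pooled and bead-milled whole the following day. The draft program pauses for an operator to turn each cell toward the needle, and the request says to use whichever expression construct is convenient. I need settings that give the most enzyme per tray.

The bead mill takes in the entire egg, so protein made outside the embryo counts. Aiming at the cell is customary because little passes from medaka yolk into the embryo, but here it could cost about 70% of the attainable activity. I should program the tip to stop in the yolk.

That makes the construct important. An ef1αA plasmid, a β-actin plasmid and capped mRNA are nearly equivalent in cytoplasm. Only ef1αA benefits much from yolk delivery, reaching about 3.5 times its cytoplasmic level and five times what β-actin gives in yolk.

My run sheet will read as follows.

1. Clone the phosphatase behind ef1αA in a Ds plasmid, fused to luciferase-EGFP if the enzyme tolerates it.
2. Load the needle with 10 ng/µL plasmid and 100 ng/µL Ac transposase mRNA. Doubling the DNA only kills more eggs.
3. Seat one-cell eggs in the wells in any orientation, remove the pause, and calibrate delivery to 2–4 nL inside the yolk.
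4. Load about a quarter more eggs than usual, since survival will be nearer seven in ten than eight in ten.
5. Hold the trays at 28°C and collect at one day, before activity declines. Almost every survivor should glow, chiefly in the yolk.
6. Mill fluorescent eggs with their yolk, initially 40 per 50 µL of buffer, and read the cleared supernatant beside uninjected controls.

These expectations come from one reporter in one strain, so I will commission the machine by running the candidate constructs at both sites. Counting green eggs would make every setting look good. Because tray positions are limited, I will score each setting as activity per positive egg × survival fraction × positive fraction. I expect about a threefold advantage on that score. The cytoplasmic program stays available for users who need germline transmission or expression in embryonic tissues.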